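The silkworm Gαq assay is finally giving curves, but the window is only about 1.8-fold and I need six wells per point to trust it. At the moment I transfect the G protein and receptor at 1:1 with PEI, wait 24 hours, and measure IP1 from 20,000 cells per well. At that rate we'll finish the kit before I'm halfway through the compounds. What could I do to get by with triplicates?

I'd first titrate the Gαq plasmid down, because excess Gαq often raises basal IP1 and squeezes the window. Try receptor to G protein ratios of 1:1, 3:1 and 10:1, holding receptor constant and making up total DNA with empty vector. Cross these with 10,000, 20,000 and 40,000 cells, using only buffer and maximal agonist in duplicate. That takes 36 wells, plus standards and a few controls without Gαq.

Before that, assuming this is the HTRF kit, convert your existing ratios to IP1 concentrations using the standard curve. The response is nonlinear, so 1.8-fold in raw ratio can hide a much larger change in IP1. If basal IP1 is high, use less Gαq or fewer cells. If even stimulated wells sit near the low end, use more cells, extend stimulation from 60 to 90 or 120 minutes, and check that the buffer contains the recommended LiCl, usually 50 mM. If the signal remains weak in mammalian cells, try 48 hours of expression with the second day at 30 °C, which may help the insect protein fold. You can also add the Gαq chaperone RIC-8A as a quarter of the total DNA. Keep the receptor plasmid in, since a nematode Gαq can need both together and yours might too. Results with this are mixed and may not carry over to insects, so compare stimulated minus basal IP1 with and without RIC-8A, each against a control lacking Gαq.

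Reducing scatter will help as much as widening the window. Transfect one dish, resuspend thoroughly, and dispense from that pool, keeping the cells mixed. Seal the plate, avoid edge wells, and spin briefly after adding detection reagents. Then test the best condition with eight basal and eight maximal wells. A Z′ around 0.5 or better comfortably supports triplicates, and a 1.8-fold window can reach that with CVs just under 5%.

To stretch the kit further, moving from 96-well to white low-volume 384-well plates, if you haven't already, typically cuts reagent use severalfold, though you should make that move before optimising cell number. You can also screen at one or two concentrations and reserve duplicate eight-point curves for the hits. If the noise persists, do the first pass with a calcium dye or NFAT reporter and keep IP1 for confirmation.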